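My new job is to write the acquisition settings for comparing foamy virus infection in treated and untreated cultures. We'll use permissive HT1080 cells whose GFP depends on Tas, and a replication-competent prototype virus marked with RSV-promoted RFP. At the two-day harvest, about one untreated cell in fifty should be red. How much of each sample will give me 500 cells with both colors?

Permissive doesn't mean that every red cell goes green. With this marker I should expect about a tenth to do so, whereas a Tas-linked marker would give mostly green ones. Cells needed equals target divided by red fraction divided by green share, so 500/0.02/0.1 gives 250,000. Strong inhibition could bring the share to 0.01, requiring 2.5 million, and more if red cells decline too. Counting red alone could hide much of that effect. I'll use these numbers until I have pilot values, and report RFP titer and green share for every culture.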